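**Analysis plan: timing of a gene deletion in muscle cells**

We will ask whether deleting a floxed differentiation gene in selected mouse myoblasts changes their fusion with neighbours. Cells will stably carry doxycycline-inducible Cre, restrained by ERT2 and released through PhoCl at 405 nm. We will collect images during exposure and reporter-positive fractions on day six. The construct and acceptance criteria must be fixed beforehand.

The usual first choice would be to cage both ends of Cre and accept reddening as activation. That arrangement can photoconvert without recombining in stable lines. We will therefore use Cre-PhoCl-ERT2-linker-ERT2, whose full-length Cre has a free N-terminus and loses both anchors in one cleavage.

To restrain leak, we will titrate 24-hour doxycycline pulses starting at 2-10 nM. Since performance in myoblasts is uncertain, acceptance will depend on reporter switching. Among doses yielding enough recombined cells, we will maximise (doxycycline plus light − untreated)/(doxycycline alone − untreated).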